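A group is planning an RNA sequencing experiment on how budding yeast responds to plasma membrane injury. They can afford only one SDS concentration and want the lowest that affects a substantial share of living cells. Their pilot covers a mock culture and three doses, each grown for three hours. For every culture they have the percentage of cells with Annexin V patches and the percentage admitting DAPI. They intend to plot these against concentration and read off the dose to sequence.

Choose the dose from the fraction of cells with Annexin V patches outside bud scars, which means repeating the pilot with a chitin stain.

The reason follows from the two sources of signal. Phosphatidylserine is exposed at wounds, but also at the scars of untreated cells. Let s be the fraction of cells with a scar patch, w the fraction with a patch elsewhere, and b the fraction with both. The pilot measured

A = s + w − b.

About half of growing cells carry scars, so s could reach tens of percent. Subtracting the mock leaves Δw + Δs − Δb, whereas you want Δw. A dose that changes the proportion of mothers, or wounds mothers that already stain, therefore distorts the curve. Measure w directly:

1. Digest each sample in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature, keeping scars visible.
2. Apply red Annexin V for 20 minutes, then Calcofluor white, and image both through the whole cell.
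3. Reject patches on chitin rings, which are scars. Accept those on chitin spots, since wounds collect chitin too.
4. Compute 100 × (cells with a patch outside scars) / (cells scored) and compare each dose with the mock. Tally lysed or uniformly stained cells separately.

The DAPI curve depends on both wounding and how long wounds stay open. Calcium-dependent resealing appears fast enough to hide most of them. Incubate undigested cells in DAPI medium for 15 minutes with nothing added, SDS, 20 mM EGTA, or both. High uptake only with both supports transient wounding at your chosen dose, although EGTA may also sensitize cells.

Evidence for scar staining is limited and comes from digested cells, so verify that mock patches mostly sit on rings. Remember that w describes present lipid exposure and does not count every cell ever wounded.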